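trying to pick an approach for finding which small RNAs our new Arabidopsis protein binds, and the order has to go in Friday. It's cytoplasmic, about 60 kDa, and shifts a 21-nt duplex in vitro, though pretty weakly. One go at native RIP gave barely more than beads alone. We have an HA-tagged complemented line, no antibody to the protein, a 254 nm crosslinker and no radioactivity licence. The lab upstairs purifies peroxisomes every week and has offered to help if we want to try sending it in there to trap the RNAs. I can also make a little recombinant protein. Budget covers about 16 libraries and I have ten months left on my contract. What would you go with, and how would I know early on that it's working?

I'd use formaldehyde crosslinked HA RIP with small RNA sequencing. It uses your existing line and should hold a weak interaction through washing, whereas 254 nm UV crosslinks duplex RNA poorly. Peroxisome trapping may catch RNAs that RIP misses, but it needs new lines and could take half your remaining time. If you want it as a backup, transform now and judge it by RNA that reaches peroxisomes only with the targeting signal. An HA fusion can deliver RNA well yet barely show in purified peroxisomes, so don't reject lines for a faint band there.

For Friday, order magnetic anti-HA beads, fresh formaldehyde, RNase inhibitor, proteinase K, stem-loop RT-qPCR reagents and a low-input library kit with randomised adapters. Vacuum infiltrate 2 to 3 g of seedlings with 1% formaldehyde for 10 to 15 minutes, then quench with 125 mM glycine. Immunoprecipitate, wash with up to 500 mM salt, and release the RNA with proteinase K followed by about an hour at 65 °C.

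In the first month, compare 0, 0.3 and 1% formaldehyde against identically treated wild type. Check HA recovery by western and assay several abundant small RNAs. I'd want reproducible enrichment of about fivefold, though a negative could mean you picked the wrong candidates, so reserve four libraries for a pilot. Spend the other twelve on triplicate IPs and inputs from both genotypes.

If nothing is enriched by month three, use your recombinant protein to pull down native plant small RNAs, keeping the duplexes unheated. That shows what it can bind rather than what it binds in vivo. Nonradioactive eCLIP becomes attractive if it also binds single strands.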